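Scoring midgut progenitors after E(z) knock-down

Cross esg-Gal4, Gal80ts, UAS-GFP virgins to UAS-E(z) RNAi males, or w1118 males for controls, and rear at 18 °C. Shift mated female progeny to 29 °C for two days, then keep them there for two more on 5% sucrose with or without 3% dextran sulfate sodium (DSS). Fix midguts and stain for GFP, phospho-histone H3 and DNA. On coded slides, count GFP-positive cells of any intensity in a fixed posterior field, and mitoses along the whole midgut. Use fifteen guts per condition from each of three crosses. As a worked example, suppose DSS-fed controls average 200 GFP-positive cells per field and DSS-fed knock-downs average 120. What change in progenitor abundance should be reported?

Your count depends on GFP marking comparable cells in both genotypes, so I would first consider what else the RNAi construct does. Its UAS sites could draw Gal4 away from UAS-GFP, a competition absent from the w1118 controls. But you count cells of any intensity after staining for GFP, so modest dimming would not remove them. To explain the difference, two in five progenitors would have to become undetectable. That is unlikely from one extra UAS transgene with a strong driver and four days at 29 °C to relieve Gal80 repression.

DSS also does more than provoke division. It disturbs the epithelium and can alter gut dimensions, while sucrose-only feeding can shrink the gut, changing how much tissue falls within a fixed field. Both genotypes share the diet, temperature and fixation, however. Geometry alone would require the same cells to be spread over about two-thirds more area in the knock-downs, which would be a conspicuous difference.

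Finally, GFP persists for a while in daughters that have begun differentiating, so some cells counted after injury may be young enterocytes. The same scoring applies to both groups, and the marked population after this short DSS exposure should be mainly stem cells and enteroblasts. This is a reason to name the marker in the result, rather than to discard the comparison.

Report 40% fewer esg-GFP-positive progenitors per posterior field in DSS-fed E(z) RNAi flies than in DSS-fed controls, calculated as (200 − 120)/200. Give the sucrose counts alongside it to show whether the deficit also occurs without injury, and use the phospho-histone H3 counts to assess whether reduced division accompanies it.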